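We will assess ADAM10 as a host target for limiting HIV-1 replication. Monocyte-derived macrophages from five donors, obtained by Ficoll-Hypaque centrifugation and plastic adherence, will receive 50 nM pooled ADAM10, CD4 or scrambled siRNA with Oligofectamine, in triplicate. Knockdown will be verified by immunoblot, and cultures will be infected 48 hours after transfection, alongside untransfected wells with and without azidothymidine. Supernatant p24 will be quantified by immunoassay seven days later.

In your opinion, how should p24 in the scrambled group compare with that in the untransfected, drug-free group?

The p24 you measure starts with virus entering a macrophage, so the first question is whether a scrambled transfection changes the number of cells or their susceptibility. Lipid complexes can injure or detach cells, and each lost cell takes its output with it. To halve p24, though, you would need roughly half the productive capacity to disappear. Oligofectamine is comparatively mild, 50 nM is an ordinary dose, and the cells have 48 hours to recover, so losses on that scale are unlikely. Scrambled RNA should also leave CD4 and CCR5 largely intact.

Next, the virus must integrate and make Gag. Macrophages can sense delivered RNA and produce interferon, which would restrict these steps and hold budding particles at the surface without killing anything. This depends on sequence and chemistry, however, and a standard short control duplex is usually a weak stimulus. A modest dip in some donors is more plausible than strong suppression.

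Finally, Gag is cleaved to p24 and released. Some stays in intracellular compartments, some is taken up again, and some leaves with medium changes, but these losses should be similar in both groups if they are fed alike. Residual inoculum adds a shared background, which your azidothymidine wells will estimate.

I would expect scrambled p24 to be about the same as in untransfected, drug-free wells, perhaps slightly lower, and well above the azidothymidine and CD4 siRNA groups. Compare within each donor, and use scrambled as the reference for ADAM10, since it shares any cost of transfection.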